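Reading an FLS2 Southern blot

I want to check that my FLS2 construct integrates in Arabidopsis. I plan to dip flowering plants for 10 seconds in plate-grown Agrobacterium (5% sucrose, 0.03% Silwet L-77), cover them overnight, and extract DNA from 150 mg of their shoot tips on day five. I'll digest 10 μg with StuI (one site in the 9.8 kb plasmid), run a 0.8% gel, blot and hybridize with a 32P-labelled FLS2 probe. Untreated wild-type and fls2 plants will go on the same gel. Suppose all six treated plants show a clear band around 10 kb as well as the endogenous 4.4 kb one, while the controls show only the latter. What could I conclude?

Let's imagine we announce integration and later prove wrong, despite clean controls. What did the treated plants receive that the controls never saw? They were coated in live Agrobacterium carrying our probe's target. Five days later, after a humid night and no counterselection, we extract those same shoots, bacteria included.

Now we follow the plasmid through the digest. StuI cuts it once, giving a linear 9.8 kb molecule, just where our extra band sits. Could there be enough? Ten micrograms of Arabidopsis DNA represents roughly 70 million haploid genomes. At several plasmids per bacterium, roughly ten million bacteria would rival the endogenous band, and far fewer would be visible. That is quite plausible on dipped shoots.

Could integration give the same picture? With at most one StuI site in the T-DNA, junction fragments would end in flanking plant DNA and vary between insertions. Tandem repeats can give a common band, but would need to include the backbone to reach plasmid length. More decisively, floral dip transforms a small fraction of ovules, and any somatic insertions are scattered, independent events. No single junction would be visible in bulk shoot DNA.

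So we would conclude that the band is almost certainly plasmid from surviving Agrobacterium, and that it tells us nothing about integration. We should let the plants set seed, select T1 seedlings, and blot those or their progeny, checking for bacterial carryover by PCR for an Agrobacterium chromosomal gene. Line-specific junction bands that are inherited would demonstrate integration.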